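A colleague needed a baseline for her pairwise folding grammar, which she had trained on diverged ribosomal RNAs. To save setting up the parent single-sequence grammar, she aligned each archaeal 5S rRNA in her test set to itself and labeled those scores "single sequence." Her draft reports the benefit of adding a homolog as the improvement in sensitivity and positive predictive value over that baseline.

This baseline probably exaggerates the gain in positive predictive value. Her model may have learned that conservation indicates pairing, and self-alignment makes every loop look conserved. The resulting excess pairs can leave sensitivity intact while taking up to roughly ten points off predictive value. She should train the parent grammar on the same structures, use it as the baseline, and list self-alignment as a separate control. Reporting correct/reference and correct/predicted pairs for all three conditions will reveal her own model's penalty, which matters because evidence across models is sparse.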